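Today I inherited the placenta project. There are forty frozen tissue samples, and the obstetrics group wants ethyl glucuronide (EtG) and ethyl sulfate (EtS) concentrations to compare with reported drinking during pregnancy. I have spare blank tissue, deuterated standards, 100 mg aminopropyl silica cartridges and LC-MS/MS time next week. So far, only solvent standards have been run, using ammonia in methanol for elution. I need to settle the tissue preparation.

Those standards cannot tell me where tissue components will elute. With meconium, methanolic ammonia releases interferences alongside both markers, and going straight to 5% formic acid brings them off with EtG. Placenta could do likewise, so I will borrow the staged meconium cleanup.

After conditioning with methanol and 1% aqueous formic acid, I will load in 2:1 acetonitrile/methanol, rinse with methanol and dry. EtS should come off in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. Acetonitrile is the essential choice, since it keeps EtG and impurities on the sorbent. Only then will I remove impurities with 1 mL of 1% formic acid in methanol and 1 mL methanol. After drying again, I will recover EtG in 1 mL of 3% formic acid in methanol. Each eluate gets evaporated alone to avoid forming ammonium formate.

I have no validation for placenta, so I will assay every fraction from spiked tissue. If EtG leaks into the acid wash, I will lower its strength or volume. Calibrators will be made in blank tissue.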